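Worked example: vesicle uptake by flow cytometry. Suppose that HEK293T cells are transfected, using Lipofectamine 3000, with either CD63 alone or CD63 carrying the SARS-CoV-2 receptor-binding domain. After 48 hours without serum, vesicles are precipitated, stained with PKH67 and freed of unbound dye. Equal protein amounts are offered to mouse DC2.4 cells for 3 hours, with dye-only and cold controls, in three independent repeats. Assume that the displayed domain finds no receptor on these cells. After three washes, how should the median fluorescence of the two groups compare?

Let's start with what gets a vesicle into a DC2.4 cell. With no receptor for the displayed domain, both preparations rely on the same general routes, such as macropinocytosis and recognition of vesicle lipids. Now suppose we got a misleading comparison even though the dye-only and cold controls looked fine. Where could it have come from?

We can trace one route back to precipitation, which collects more than vesicles. Leftover Lipofectamine complexes and protein aggregates could reach the pellet, take up PKH67 and enter cells in a temperature-dependent way. The dye-only control contains none of this material, and the cold control would make its uptake look respectable. However, both groups receive the same transfection and processing. To create a difference, the carryover would have to be both substantial and unequal, and nothing here suggests that imbalance. It mainly limits how confidently we can attribute the absolute signal to vesicles.

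We should also ask whether the fusion changes the vesicles themselves, so that equal protein means different sizes or amounts of membrane. The domain is roughly 25 to 35 kDa and adds a few nanometres to a particle around 100 nanometres across. Both groups overexpress CD63, and dosing by protein largely corrects for differences in yield. Even if the fusion made up a generous tenth of the protein, the added domain would shift membrane per microgram by only about five per cent. A large effect would need substantially altered vesicle formation, which we have no particular reason to expect.

So we should expect similar median fluorescence in the two groups, with a ratio near one and both clearly above the dye-only and cold controls. Differences of roughly 10 to 20 per cent could easily come from preparation and staining. If a larger gap recurred, we would compare the fluorescence and particle counts of the input doses before crediting the domain.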